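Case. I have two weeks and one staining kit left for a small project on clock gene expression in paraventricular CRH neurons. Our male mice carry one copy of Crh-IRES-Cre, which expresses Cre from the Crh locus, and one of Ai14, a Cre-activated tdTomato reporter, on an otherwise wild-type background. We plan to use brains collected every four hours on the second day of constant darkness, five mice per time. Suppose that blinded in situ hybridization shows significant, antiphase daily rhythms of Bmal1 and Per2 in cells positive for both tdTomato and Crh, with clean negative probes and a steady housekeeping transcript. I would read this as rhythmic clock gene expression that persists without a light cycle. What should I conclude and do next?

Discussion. The proposed reading is that clock transcripts remain rhythmic in paraventricular CRH neurons without a light cycle. The first possible weakness is cell identity. Ai14 permanently marks any cell that has ever expressed Cre, so tdTomato alone could include neurons that no longer make CRH. Scoring required Crh transcript as well, which answers that objection.

Selection on Crh could introduce a different bias, because its own abundance may vary over the day and change which cells are counted. That could shift amplitude estimates, but it is an implausible source of two significant rhythms in opposite phase. Variation in staining or tissue quality would likewise tend to move both transcripts together. The steady housekeeping signal, clean negative probes and blinded scoring weigh further against a technical explanation.

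The genotype is the next candidate. An IRES insertion is designed to preserve the Crh coding sequence, the mice retain an unmodified allele, and the reporter is known to sit at Rosa26, away from the genes being measured. Nothing here deletes a clock component. A modest change in CRH output is conceivable, but would not be expected to manufacture the normal relationship between Bmal1 and Per2.

Timing also holds up. By the second day of darkness, acute responses to the last light exposure should have passed, while individual mice should have drifted too little to blur the population rhythm. Any drift would mainly weaken a rhythm. Six time points with five animals each are adequate to show a daily pattern, although they do not measure its period precisely.

The remaining possibility is that the suprachiasmatic nucleus, hormones or feeding drive these oscillations. That would matter for a claim of a self-sustaining clock within each neuron, but the stated claim does not require one.

The conclusion therefore stands with high confidence: in these male mice, paraventricular CRH neurons show antiphase Bmal1 and Per2 rhythms that persist into the second day of constant darkness. No added control is needed. The kit should go to the planned series, and the remaining time to quantification and writing up that result.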